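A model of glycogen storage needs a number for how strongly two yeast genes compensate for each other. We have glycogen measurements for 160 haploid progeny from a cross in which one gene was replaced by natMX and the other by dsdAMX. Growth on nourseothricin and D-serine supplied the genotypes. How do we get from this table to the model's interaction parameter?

Most people would first regress glycogen on the plate genotypes. But D-serine growth reflects nitrogen source and uptake as well as genotype, and can mislead far more often than antibiotic growth.

Code balanced alleles as ±1, and let calls flip randomly with probability e. Strains called +1 then truly average (1 − e) − e = 1 − 2e, which multiplies the interaction. Miscalling a tenth loses a fifth. Opposite flips preserve 1:1 segregation, and parents may score perfectly.

Since your e is unknown, PCR-genotype the dsdAMX locus in every strain, then fit using those calls.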